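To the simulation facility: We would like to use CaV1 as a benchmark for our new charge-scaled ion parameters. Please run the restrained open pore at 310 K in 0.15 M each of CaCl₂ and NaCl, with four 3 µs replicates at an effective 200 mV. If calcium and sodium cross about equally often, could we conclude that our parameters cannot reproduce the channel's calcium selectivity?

Your test would drive the model hard and then judge it against behaviour seen under milder conditions. Strong forcing can overwhelm whatever separates two competing processes, in which case good and bad models fail alike.

The separation in CaV1 comes from calcium occupying the filter and keeping sodium out, and high voltage probably defeats that arrangement. Equal counts would thus be no verdict on your parameters, and you might discard a sound set, or retune it to cancel an effect of the field.

Even a well-calibrated CaV1 model gives about 1:1 at 200 mV, while giving roughly 35:1 at 100 mV. Your parameters may have a different threshold, so we suggest benchmarking at 100 mV or less, with about 40 µs in total. Send us your scaling factor, because effective voltage is that factor multiplied by the field and box height, and any parameter sets being compared must match in it. We would add a sodium-only run at the same voltage. A successful model should show sodium conductance falling steeply when calcium is present. Equal crossings under those conditions would be real grounds for concern.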